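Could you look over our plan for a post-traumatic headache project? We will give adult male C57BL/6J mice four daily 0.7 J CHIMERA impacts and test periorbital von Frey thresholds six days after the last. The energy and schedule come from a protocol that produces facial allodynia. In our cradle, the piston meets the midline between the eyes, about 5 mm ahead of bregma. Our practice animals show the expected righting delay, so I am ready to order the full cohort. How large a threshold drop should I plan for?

Move the contact point back over bregma before you order animals. At your present site, plan on thresholds close to sham. The same impacts over bregma should give a clear drop, even though they land farther from the tested skin. Your righting times cannot settle this, because they reflect loss of consciousness, which both sites produce about equally.

1. Check where your source protocol strikes, and borrow its effect size only if your site matches.
2. Align each head using external landmarks, and ink the piston to verify contact.
3. Pilot sham and bregma groups, adding your forward site at 0.7 J if it still interests you. Fit threshold = sham mean + site effect, and estimate the difference between sites directly, with a confidence interval.
4. Score grimace around day five and measure trigeminal ganglion Egr1 around day seven. Brain glial markers can rise without allodynia.
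5. Size the cohort for the bregma effect.

The evidence on placement is thin and defines no sharp boundary. Add test days if you want to check for earlier or later sensitivity after forward hits.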